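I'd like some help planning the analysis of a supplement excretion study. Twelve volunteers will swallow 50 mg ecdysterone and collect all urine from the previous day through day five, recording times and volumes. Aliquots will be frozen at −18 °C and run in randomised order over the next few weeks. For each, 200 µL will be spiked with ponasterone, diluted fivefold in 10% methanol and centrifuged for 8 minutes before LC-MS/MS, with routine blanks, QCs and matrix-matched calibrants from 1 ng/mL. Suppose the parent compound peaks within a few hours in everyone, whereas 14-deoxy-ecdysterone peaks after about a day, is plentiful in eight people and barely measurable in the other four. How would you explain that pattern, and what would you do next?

The early parent peak fits prompt absorption and renal excretion. A metabolite peaking a day later suggests a slower step, and the chemistry points to where it happens. Removing the 14-hydroxyl is a reductive reaction typical of anaerobic gut bacteria and unusual for human enzymes. Ecdysterone is poorly absorbed, so plenty should reach the colon, where it can be converted and the product absorbed. Transit accounts for the delay, and differing microbial communities could account for the split between people.

Could the four low results reflect degradation during collection or storage? That would require nearly complete loss of the metabolite in those particular people, across several days of samples, while it survived in eight others handled in the same way. Ecdysteroids are fairly stable in urine over hours at room temperature and weeks frozen, and the randomised run order keeps storage time from tracking with volunteer. A modest loss could trim the recovery figures, but it would produce neither this split nor the delayed peak.

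For the analysis, multiply each concentration by its urine volume, then plot excretion rate and cumulative molar percentage of dose for both compounds, using the pre-dose day as the dietary baseline. Report each volunteer separately, since an average would hide the two groups. Ask about recent antibiotics, diet and bowel habits, and repeat the dose after washout to see whether people keep their producer status.

The most likely explanation is that gut bacteria make the 14-deoxy-ecdysterone, and that four of your volunteers have little of that activity. To test this directly, incubate ecdysterone anaerobically with fresh stool from all twelve, alongside heat-killed and stool-free controls, and follow both compounds by LC-MS/MS. Samples from the eight producers should convert it readily, and those from the other four slowly or hardly at all.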